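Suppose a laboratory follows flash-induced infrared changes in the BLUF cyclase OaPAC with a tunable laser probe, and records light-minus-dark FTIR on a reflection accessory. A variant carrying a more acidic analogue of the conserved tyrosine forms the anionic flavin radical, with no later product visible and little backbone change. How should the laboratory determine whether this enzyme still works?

Measure catalysis directly. An enzyme with these spectra can have near-wild-type efficiency under steady illumination. Whatever the optics, pulsed measurements can miss a rare, long-lived state, and subtraction removes anything common to light and dark samples. Whether either explains this enzyme's behavior is unsettled.

Assay the variant, wild type and an enzyme-free blank at saturating ATP, in darkness and continuous blue light. Stimulation by light means the variant is photoactive, while equal activity above the blank means it is constitutively active. Report no detectable activity under those conditions only if it matches the blank while wild type responds.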